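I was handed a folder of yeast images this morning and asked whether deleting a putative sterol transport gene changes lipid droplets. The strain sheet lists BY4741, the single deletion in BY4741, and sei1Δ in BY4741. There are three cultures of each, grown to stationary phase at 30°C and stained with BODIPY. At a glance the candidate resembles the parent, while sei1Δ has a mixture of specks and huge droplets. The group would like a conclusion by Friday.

Could these growth conditions be hiding something? The sterol connection reminds me of dga1Δ lro1Δ cells, whose only storage lipid is steryl ester. They have so little to package at 30°C that even a seipin knockout looks almost normal. With that background I would ask for fresh cultures grown for 24 hours at 37°C, to raise the ester supply and droplet count.

But BY4741 has both DGA1 and LRO1, so these cells make triacylglycerol as usual. Warming would not enlarge their droplets, and the obvious sei1Δ phenotype tells me a defect can already show. I'll use the images I have.

I'll project and threshold the stacks, split touching objects, and size about 1,500 droplets per strain. I'll also count droplets in 100 or more cells each, keeping any empty ones. Then I'll overlay the distributions culture by culture, because an average could conceal changes at both ends.

If the candidate still tracks the parent, Friday's answer is that the deletion has no detectable effect on droplet morphology in this background.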